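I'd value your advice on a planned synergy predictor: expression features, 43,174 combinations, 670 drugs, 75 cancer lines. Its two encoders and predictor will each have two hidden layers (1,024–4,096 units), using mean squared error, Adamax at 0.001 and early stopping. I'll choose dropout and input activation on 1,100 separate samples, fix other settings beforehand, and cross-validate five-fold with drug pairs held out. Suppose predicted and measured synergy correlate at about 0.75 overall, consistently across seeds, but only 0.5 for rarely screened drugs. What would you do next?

Neural synergy predictors of this kind grew up on dense screens, where a few dozen drugs were paired repeatedly across the same cell lines under one protocol. Holding out pairs works well there because each drug remains well represented in training. Here, 43,174 combinations cover roughly 0.3% of the possible pair and line combinations. Each drug appears about 130 times on average, but rare ones appear far less, so the pooled correlation mainly describes heavily screened drugs. A drop to 0.5 where examples are scarce is expected, and agreement across seeds shows only that training is stable.

One risk is that the network mostly learns each drug's and line's typical synergy, since held-out pairs still share their individual drugs with training. That is legitimate information for filling gaps in a screen, but the network would add little if simple averages also approached 0.75. Provided both orders of a pair stay in one fold, the split is sound, and choosing two settings on separate samples should add negligible optimism.

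Dense screens also offer comparable labels, whereas a collection this broad probably pools studies. Rare drugs may have noisier or narrower synergy scores, which would lower correlation even with an equally good model. Explaining the whole gap this way would require the explained variance to fall from about 56% to 25% through label properties alone. Some contribution is plausible, but limited training coverage is the likelier main cause.

The next step is to keep the architecture and, on the same folds, compare it with a drug-plus-cell-line mean model, reporting error and score spread by drug frequency and source study. Then thin several common drugs to rare-drug counts and retrain. A fall towards 0.5 would confirm that screening more partners for rare drugs is the best investment. Report 0.75 for new pairs of mostly familiar drugs alongside 0.5 for rare ones, and hold out whole drugs before claiming anything about unseen compounds.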